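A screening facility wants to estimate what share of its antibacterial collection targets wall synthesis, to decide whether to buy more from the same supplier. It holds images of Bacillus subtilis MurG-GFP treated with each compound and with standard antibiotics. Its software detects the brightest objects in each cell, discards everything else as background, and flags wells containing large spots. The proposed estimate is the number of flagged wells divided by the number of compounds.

Start with the routes to a flagged well. Lipid II binders concentrate MurG into large spots. Depolarization can too, because MurG apparently stays attached while its fluid membrane domains coalesce. Hence:

flagged wells = spot-forming wall inhibitors + spot-forming depolarizers without wall arrest + other causes.

The proposed numerator includes all three terms, and the information that helps separate them lies in the discarded background. Partial coalescence under valinomycin spares some small foci. Vancomycin eliminates them, and nisin additionally shifts MurG into the cytosol.

Return to the raw images, retain phase-dense cells, and score both dim membrane foci and interior fluorescence. Group the flagged wells by those three patterns, first checking that the facility's own references separate, since each pattern is qualitative and represents just one drug.

Next, test a random sample from every group, including unflagged wells, for arrest of unclustered, membrane-bound GFP-MreB over 30 seconds. Identify depolarizers with DiSC3(5) and GFP-MinD. Then calculate:

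share arresting wall synthesis = Σ(group size × fraction arrested in that group's sample) / total compounds.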